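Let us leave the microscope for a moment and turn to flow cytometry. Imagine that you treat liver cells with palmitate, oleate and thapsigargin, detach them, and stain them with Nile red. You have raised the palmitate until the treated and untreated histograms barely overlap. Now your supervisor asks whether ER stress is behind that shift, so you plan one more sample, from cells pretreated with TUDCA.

That peak may stay put even if ER stress matters. By maximizing palmitate, you have built in fluorescence that needs no thapsigargin, and you may have lost chaperone rescue altogether. So hold oleate at 25 µM and step through 0, 50, 100 and 200 µM palmitate. At each step, run fatty acids with and without thapsigargin, each with and without TUDCA. The rise in median fluorescence above the matching fatty-acid-only sample is your stressor's contribution. Find the lowest load where your own cells show that rise clearly, and ask how much of it TUDCA removes.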